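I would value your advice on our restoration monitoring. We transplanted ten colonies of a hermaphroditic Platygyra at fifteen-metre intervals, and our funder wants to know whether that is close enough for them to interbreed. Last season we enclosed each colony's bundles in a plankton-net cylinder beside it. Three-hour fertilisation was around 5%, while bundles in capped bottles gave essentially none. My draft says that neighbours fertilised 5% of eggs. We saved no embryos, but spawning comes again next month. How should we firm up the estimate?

Change the draft first. It should say that outcrossing was at most about 5% and that all of it could have been selfing. Each cylinder certainly held the parent's sperm, whereas a neighbour's may never have arrived. Blank bottles cannot exclude selfing, so next month's priority is larval genotypes.

Before spawning, sample tissue from all ten transplants and any gravid wild colonies nearby. Record the night and time each releases, because only those spawning together could mate.

Keep batches separate. Give every cylinder a capped bottle from the same colony, as self-compatibility may vary, and set aside washed eggs without sperm to reveal parthenogenesis.

Count and stage everything at about three and six hours. A batch can look almost unfertilised early and show appreciable selfing later. That pattern is not well replicated, so see whether your bottles follow it. With first cleavage taking one to two hours, two-cell embryos at the second count were fertilised around hours four to five, which suggests selfing if the cylinders were already in clean water.

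Pick out embryos by the four-cell stage, as older ones break easily, and grow them for about 36 hours. Type them and the adults at several hundred filtered SNPs. Compare assignments from CERVUS and COLONY, permitting selfing, listing each mother as a possible father, and allowing for typing errors and unsampled sires. Make some known crosses to validate both programs.

Non-maternal alleles mark outcrossed larvae. Selfed larvae should have none and retain about half the mother's heterozygous loci, while mitotic clones retain almost all. You cannot readily exclude sperm-triggered meiotic parthenogenesis.

Give the funder total fertilisation × (outcrossed larvae ÷ genotyped larvae). Should none of n larvae be outcrossed, use 3/n as that fraction's approximate 95% upper limit, noting that it is optimistic if few mothers contributed. Judge your spacing on the outcrossed figure.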